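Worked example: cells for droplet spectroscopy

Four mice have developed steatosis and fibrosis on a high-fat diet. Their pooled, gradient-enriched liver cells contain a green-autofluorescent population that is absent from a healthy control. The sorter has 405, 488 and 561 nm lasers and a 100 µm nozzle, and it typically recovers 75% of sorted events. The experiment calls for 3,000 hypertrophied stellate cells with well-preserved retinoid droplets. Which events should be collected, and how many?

The correct gate takes green-bright cells of medium side scatter and excludes those above them. Although droplets scatter light, selecting maximum granularity mainly recovers opaque cells whose fluorescence fills the cytoplasm. A fluorescence purity check does not reveal this.

After excluding debris and doublets, plot logarithmic green fluorescence against linear side scatter, which separates bands that a logarithmic axis crowds together. Take scatter from the 561 nm laser to avoid any droplet fluorescence excited at 488 nm. Set the green threshold above the healthy control and the dim cells.

Next, sort samples of the medium and high bands and score 100–200 cells from each by phase contrast and fluorescence. Draw the ceiling where opaque cells become the majority. This check is necessary because experience is limited to one diet model and one sorter.

The minimum event count is the number required divided by the product of intact fraction and recovery. Assuming about half are intact, this is 3,000/(0.5 × 0.75), or 8,000 events. Substitute the fraction actually counted, and select visibly intact cells for spectroscopy that day.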